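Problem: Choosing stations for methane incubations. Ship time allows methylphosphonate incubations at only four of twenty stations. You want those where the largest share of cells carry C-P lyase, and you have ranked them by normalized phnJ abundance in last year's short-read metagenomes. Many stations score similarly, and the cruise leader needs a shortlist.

Possible cause: Fragments of other proteins can inflate phnJ severalfold despite curated references, flattening or reversing station differences.

Remedy: Count the required partners phnI and phnM before ranking. Divide each gene's hits by its length and copies per carrier, then by mean length-normalized hits for universal single-copy genes. Check that all three agree in level, source lineages and trend across stations. Recalculate from lineages they share, and choose stations where all three are high. Where disagreement persists, rank provisionally on the lower, taxonomically plausible estimates. These indicate potential, which your incubations will test.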